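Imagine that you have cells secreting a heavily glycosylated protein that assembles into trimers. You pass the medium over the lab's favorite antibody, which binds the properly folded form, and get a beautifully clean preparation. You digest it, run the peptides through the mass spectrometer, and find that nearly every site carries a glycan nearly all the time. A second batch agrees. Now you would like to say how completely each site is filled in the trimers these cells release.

Ask yourself which molecules reached the instrument. You measured the ones the antibody held, and an antibody that depends on shape or on a glycan holds a subpopulation. At some sites, its occupancy can be higher by twenty percentage points or more. What looks like one chain in ten missing a glycan could be three in ten.

Can you trust sites far from the epitope? No, because the column keeps or loses whole molecules. Perhaps missing glycans go along with folding defects that weaken binding, although that is unproven. Stabilizing the protein guarantees nothing, and your second batch went through the same selection.

So first, decide which population you mean. If you will use the antibody-purified product, you already have your number. Today we mean all secreted trimer.

Second, and this matters most, capture the protein through a tag. Grow at least two independent productions of a tagged construct, and divide each between tag resin and antibody.

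Third, put the tag eluate through size exclusion and keep the trimer peak, because tags catch monomers and dimers too. Check it on a native gel, remembering that the right size doesn't prove the right fold.

Fourth, analyze both portions the same way. Occupancy is glycosylated signal over glycosylated plus unglycosylated signal.

Fifth, compare the gap between routes with the scatter between productions, one site at a time. Most sites may agree, so an average would bury the effect.

Sixth, report the tag value for secreted trimer, and label every number with its route.

For an extra check, measure the trimers that flowed past the antibody. Bound and unbound occupancies, weighted by their shares, should add up to the overall value.

The evidence here is thin, so never apply a stock correction. An antibody obstructed by a glycan could even reverse the bias. And neither route sees protein degraded before secretion.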